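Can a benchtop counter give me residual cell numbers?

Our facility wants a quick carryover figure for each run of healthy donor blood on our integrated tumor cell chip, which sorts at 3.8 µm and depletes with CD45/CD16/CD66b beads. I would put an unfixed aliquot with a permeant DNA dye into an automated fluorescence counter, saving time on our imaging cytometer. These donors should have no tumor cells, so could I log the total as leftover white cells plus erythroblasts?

Counting one cell per fluorescent nucleus is the usual approach, and it fails here because the dye also stains nuclei that have no cell around them. In healthy blood after that sorting and depletion, about half of the nucleated background stains as bare nuclei. They outnumber the white cells and greatly outnumber the erythroblasts. They are in the tube whichever instrument reads it, so your counter's total will overstate cell carryover.

To get the breakdown, concentrate the product 50-fold to about 100 µL, stain it and take it straight to the imaging cytometer. Select DRAQ5-positive, tumor-marker-negative events. First separate the bare nuclei, which are positive for concanavalin A. Then identify leukocytes by CD45/CD16, erythroblasts by glycophorin A, and megakaryocytes by continuous CD41 with matching brightfield shape. Each class must lack the other three stains.

Label any benchtop figure "total DNA-positive events". For the run log, take white cell and erythroblast carryover from their own positive gates, and enter bare nuclei on a separate line.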